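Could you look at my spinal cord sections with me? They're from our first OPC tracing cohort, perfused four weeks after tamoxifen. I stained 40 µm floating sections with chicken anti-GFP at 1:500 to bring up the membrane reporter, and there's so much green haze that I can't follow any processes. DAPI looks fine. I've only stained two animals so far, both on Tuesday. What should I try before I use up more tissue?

My best bet is crowded labeling, since membrane GFP on neighboring cells merges into haze through 40 µm. First, examine your existing slides in single confocal planes at 40x or 63x.

- If processes resolve, take thin stacks. If they're still too tangled, pilot a single, lower tamoxifen dose, since diluting antibody won't separate cells. Check your lines first, though: Kang Pdgfra-CreER with Tau-mGFP can give widespread, seemingly nonspecific GFP even after one dose. If that's your cross, pilot the less efficient Rivers Pdgfra-CreERT2 driver instead.
- If the haze stays smooth, suspect antibody background. On a few spare sections, try 1:1,000 and 1:2,000 with 10% serum block, spun secondary and four 15-minute washes. Include no-primary and, ideally, Cre-negative controls to identify the offending antibody.
- If an unstained section also glows across channels, it's autofluorescence, common in spinal white matter. Switch to a far-red secondary.

Meanwhile, keep the remaining sections in cryoprotectant at −20°C.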